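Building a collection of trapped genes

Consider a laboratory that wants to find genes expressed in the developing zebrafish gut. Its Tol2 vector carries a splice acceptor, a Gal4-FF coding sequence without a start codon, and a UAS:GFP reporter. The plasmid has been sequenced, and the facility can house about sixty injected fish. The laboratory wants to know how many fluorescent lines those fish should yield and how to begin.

Every signal from a true trap of this kind comes from a Gal4 fusion made at the trapped gene's own expression level. That is probably why attenuated Gal4-FF can fall below detection, leaving sixty founders with no lines. Build the vector with Gal4-VP16 instead. Although it is toxic when overexpressed, overt harm has not been evident with these fusions.

The evidence covers only one backbone, so check yours before filling tanks. Inject about 25 pg of each version, with and without 25 pg of transposase mRNA, and image at three days with identical settings. Embryos without transposase should be dark. With it, nearly all should contain fluorescent cells, and 20–30% should show bright or widespread expression. Redesign a dim vector, because extra founders may not compensate.

Raise the brightest 20–30%. With Gal4-VP16, budget seven screened founders per line, or about nine lines from sixty, and revise that figure after the first crosses. Cross founders to a red UAS tester. Gene traps activate both colors, whereas enhancer traps activate only the vector's green.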